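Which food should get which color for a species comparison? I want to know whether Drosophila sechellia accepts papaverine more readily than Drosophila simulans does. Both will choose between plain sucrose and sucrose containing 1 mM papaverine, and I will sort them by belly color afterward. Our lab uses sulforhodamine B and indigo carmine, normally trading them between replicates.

Give the papaverine food sulforhodamine B at 0.5 mg/mL and the plain sucrose indigo carmine at 0.25 mg/mL, on every test plate for both species. Skip the trade and just alternate sides.

Papaverine has been seen to dim indigo carmine over time, though by how much is unclear. With blue papaverine food, its consumers can look unfed, or purely red if they ate both foods. That inflates avoidance and lowers apparent participation, even after averaging. Since the species might differ in dye preference, also test each on red versus blue plain sucrose.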